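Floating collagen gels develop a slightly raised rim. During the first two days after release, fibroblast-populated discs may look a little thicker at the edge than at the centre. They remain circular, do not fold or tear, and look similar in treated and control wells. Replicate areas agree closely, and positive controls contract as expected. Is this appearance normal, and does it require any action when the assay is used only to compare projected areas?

Yes, a slightly raised rim is normal and needs no action. Fibroblasts do not compact a floating gel perfectly evenly, and the meniscus formed during casting can also leave the edge thicker. With circular discs, close replicates and working positive controls, the comparison of projected areas is sound.

Keep tracing the outer edge, since the rim can cast an inner ring that misleads automatic thresholding, and photograph from directly above at the same scale and time points.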